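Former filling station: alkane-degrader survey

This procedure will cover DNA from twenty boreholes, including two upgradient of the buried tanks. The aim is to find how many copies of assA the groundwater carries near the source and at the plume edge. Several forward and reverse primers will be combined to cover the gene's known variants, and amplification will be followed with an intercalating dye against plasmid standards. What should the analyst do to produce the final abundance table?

The detail that matters is the pairing of a broad primer mix with a dye that detects any double-stranded product. On groundwater DNA, such an assA assay can show the expected band and Sanger match while most clusters from the reamplified product cannot be verified as assA. Many match unrelated genes, probably through non-specific priming during either qPCR or reamplification. Establish what share of the molecules is target before finalising the table.

1. Run blanks, a gel and a direct Sanger read. Together these can establish presence, but similar lengths share a band and rare sequences vanish in the trace.
2. Clone straight from the qPCR product of one high-count borehole and one upgradient borehole. Another round of PCR could alter the mixture you want to examine.
3. Sequence about 20 clones from each, so that molecules are identified individually. Existing amplicon reads can stand in, although reamplification may have shifted their proportions. Add up the reads within clusters, because counting clusters weights a rare by-product as heavily as a dominant target.
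4. Query a general database with both DNA and translated sequences, and read the annotations. An excellent hit can be to a different gene.
5. Record the percentages of clones or reads that are assA, clearly unrelated and unmatched. Keep the last two apart, as unmatched sequences may include poorly annotated targets.
6. Enter upgradient counts as the baseline. These waters may hold genuine assA, so a signal there does not test specificity.
7. Accept the counts when assA is the majority and the gel has no additional bands, since large off-target inflation is then unlikely.
8. Where many sequences are unrelated, regard the counts as probably inflated. Verify read-based results by cloning, then try redesigned primers, checking specificity and coverage afresh.
9. Until step 7 is satisfied, head the column "Apparent assA copies (may be inflated)". Missed variants need not outweigh extra product, so delete any description of the values as conservative.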